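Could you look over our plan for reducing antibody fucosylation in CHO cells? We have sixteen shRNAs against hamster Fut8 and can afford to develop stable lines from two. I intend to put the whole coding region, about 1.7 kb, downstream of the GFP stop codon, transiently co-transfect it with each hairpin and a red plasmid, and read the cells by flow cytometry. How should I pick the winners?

Change the reporter first. A 1.7 kb insert can make effective hairpins seem mediocre, especially those binding far from GFP, so sharing one construct does not ensure a fair contest.

Build three or four reporters instead, each with roughly 400–650 bp of sense Fut8 sequence directly behind the stop codon. Keep a few dozen bases around each site, and overlap neighbours on a shared target. Test every hairpin on its own fragment alongside the red plasmid, with empty-vector and non-targeting controls for each reporter.

Two days later, score each colour as percent positive times the geometric mean fluorescence of those cells. Divide each score by its value in that fragment's empty-vector control. Percentage knockdown is then 100 × (1 − green ratio/red ratio). Shortlist hairpins above about 75% whose red ratio stays near one.

If scores fall with distance from GFP, or overlapping reporters disagree, move those sites closer and repeat. This size range is not established for CHO cells, so measure endogenous Fut8 RNA before committing to your two lines.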